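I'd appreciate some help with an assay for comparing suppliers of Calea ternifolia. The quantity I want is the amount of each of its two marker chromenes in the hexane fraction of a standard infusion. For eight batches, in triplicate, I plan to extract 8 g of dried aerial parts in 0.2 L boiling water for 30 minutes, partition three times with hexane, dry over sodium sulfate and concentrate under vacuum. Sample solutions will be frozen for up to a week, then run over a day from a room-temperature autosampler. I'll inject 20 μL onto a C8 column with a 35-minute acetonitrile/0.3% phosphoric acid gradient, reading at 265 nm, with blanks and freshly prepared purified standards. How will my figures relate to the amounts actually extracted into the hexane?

I'm picturing a chromene molecule that has just entered the hexane. Anything lost to steam or left in the leaves is already outside the quantity wanted, so I only need to follow it from here. Sodium sulfate offers it little to bind to, and rinsing the solid recovers the trapped solution.

Next comes the vacuum. Could it leave with the solvent? Small chromenes are somewhat volatile, but they boil far above hexane, by roughly 200 °C or more. A substantial loss would need prolonged warming or pumping of the dry residue. With a mild bath, stopping when the solvent has gone, I'd expect a few percent at most, as a rough estimate.

Then it waits, frozen for a week and at room temperature for a day. Its ring double bond can react under light or oxidising conditions, and fresh standards wouldn't share that loss. But a dark freezer and capped vials, preferably amber, give it little provocation. It meets phosphoric acid only during the run, dilute and for minutes, just as the standards do. I see no reason to expect appreciable conversion, and reinjecting the first vial at the end would reveal any drift.

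So I expect the figures to match the amounts extracted into the hexane closely, perhaps a few percent low from handling, provided the samples are thawed and fully redissolved and each resolved peak is read against its own standard. The assay should be suitable for comparing the suppliers as planned.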